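Normalizing can create an effect whenever the reference varies in a way that the calculation ignores.

In a virus-free influenza assay, a reporter gene's output beside a competitor is scored against its output alone. Adding only polymerase can lower both, possibly because a partner protein runs short. If the solo reading falls further, the score improves although nothing was rescued.

In yeast, DNA repair is scored against colony counts from an uncut plasmid. One containing telomere repeats can fail in mutants lacking nuclear Pif1, probably because the repeats interfere with its persistence. The shrunken denominator makes repair look better than it is.

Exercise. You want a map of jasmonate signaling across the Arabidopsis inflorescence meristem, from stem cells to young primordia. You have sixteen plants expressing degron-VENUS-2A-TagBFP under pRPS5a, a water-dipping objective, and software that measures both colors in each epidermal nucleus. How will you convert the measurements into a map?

Solution. The tempting approach divides by one reference everywhere, which turns any local mismatch between the signals into an apparent response. TagBFP takes the role of the solo reporter or uncut plasmid, while position replaces treatment or genotype.

Such a mismatch is known here, though unexplained: VENUS/TagBFP falls at the center even without a degron. A direct map would overstate stem-cell signaling.

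Measure that baseline in a matched nondegradable line under identical imaging. Align meristems by center and primordia, divide each control's ratios by its peripheral median, and average matched positions to obtain B. Divide each sensor ratio R by the local B, and plot C − R/B, where C is a constant exceeding all ratios, such as 3. This unvalidated correction assumes equal proportional bias in both lines, so show B alongside your map.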